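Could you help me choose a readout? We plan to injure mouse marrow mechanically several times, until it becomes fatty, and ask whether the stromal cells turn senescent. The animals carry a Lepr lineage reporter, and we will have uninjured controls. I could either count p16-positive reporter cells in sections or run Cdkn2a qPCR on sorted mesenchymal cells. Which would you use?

Most people would start by counting all p16-positive reporter cells. However, stroma-derived adipocytes remain labeled and can hold most of the signal in this marrow, so that total can be mistaken for stromal senescence. Bulk qPCR cannot identify the expressing cells either.

Choose sections, and add perilipin and LepR antibodies. Score fat cells and stroma separately against controls. Call an increase adipocyte-associated if it disappears when fat cells are omitted. Claim senescent stroma only if it remains in LepR-positive, perilipin-negative cells, supported by an arrest or DNA damage marker.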